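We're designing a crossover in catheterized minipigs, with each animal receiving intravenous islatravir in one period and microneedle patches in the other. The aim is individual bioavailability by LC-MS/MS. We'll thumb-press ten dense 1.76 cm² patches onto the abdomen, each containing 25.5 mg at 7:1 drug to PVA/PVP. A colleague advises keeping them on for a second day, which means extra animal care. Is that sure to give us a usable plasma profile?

Yes, 48 hours of covered wear works for this patch, site and application method. Most tips dissolve, and drug stays detectable in plasma for at least five days. It won't give you a uniform dose, as absorption runs from roughly 5% to 60% between animals.

Without the second day, you would discard most of the drug with the patches. Less than 1% would reach the circulation, and plasma levels would become undetectable. These tips can require two days or more in living minipig skin, although the formulation delivers within one in rats and excised piglet skin. A crossover does nothing to change that.

Here is how I would run it.

1. Give the intravenous dose first, so that a lingering skin depot cannot contaminate your reference curve. Allow washout and confirm a blank plasma sample before the patch period.
2. Assay unworn patches to verify the nominal total of 255 mg per animal.
3. Press all ten patches onto clipped abdominal skin, cover them securely and leave them for the full 48 hours. Check the dressings without lifting the patches.
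4. Draw blood during wear, at removal and through at least day five. Continue while drug is measurable, so that you capture the tail.
5. Examine the removed tips, then assay the patches, dressings and skin wipes. Expect about 40% of the load to remain in the patches.
6. Calculate each animal's bioavailability as (patch AUC × intravenous dose) ÷ (intravenous AUC × patch dose), where AUC is the area under its plasma curve. Treat load minus residue as the most it could have absorbed.
7. Present every animal's value, since an average would conceal the spread.

Although 48 hours has not been shown to be the best possible duration, it gives the profile you need. Arrange the extra day of care.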